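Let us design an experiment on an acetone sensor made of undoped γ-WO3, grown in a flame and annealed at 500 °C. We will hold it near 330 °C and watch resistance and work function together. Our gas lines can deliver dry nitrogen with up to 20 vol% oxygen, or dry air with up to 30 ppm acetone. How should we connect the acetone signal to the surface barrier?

You might reach for an oxygen calibration, but here oxygen makes resistance non-monotonic in work function. Choose different points and you get a different slope. Acetone, however, gives a log-linear plot.

So first step oxygen down and back, letting everything settle, and trust it only if ln R against φ is straight and reversible. If it folds over, leave it unfitted. Take acetone at steady oxygen, verify log-linear shifts well above noise, and fit ln(R/R_air) = Δφ/(mkT) against dry air. Since φ includes more than band bending, report that m as apparent.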